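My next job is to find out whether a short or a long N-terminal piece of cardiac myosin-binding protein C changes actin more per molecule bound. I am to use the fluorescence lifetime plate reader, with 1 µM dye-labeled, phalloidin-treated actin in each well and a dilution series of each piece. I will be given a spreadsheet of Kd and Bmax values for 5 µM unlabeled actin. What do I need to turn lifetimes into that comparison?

A quick answer from the spreadsheet could present a difference in binding as a difference in function. If I assume twice the real occupancy for one piece, I give each of its molecules half the credit it deserves. That is about the size of the error for C0–C1 on dilute, labeled, stabilized actin, although C0–C2 follows its prediction below 10 µM. Nobody knows why, and reading lifetimes does nothing to fix a wrong denominator.

That gap is established with rabbit skeletal actin at pH 8.0, so I have to check my own mixtures and cannot just divide by two.

I need pelleting samples that copy the wells in actin concentration, dye, phalloidin, buffer and temperature. Using 200 µl each should leave enough to quantify. I will run both pieces across the full dilution series and calculate moles bound per mole of actin. Laying the spreadsheet's curves over those points will show where, if anywhere, they are usable. For the comparison, I will plot lifetime change against the occupancy I measure.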